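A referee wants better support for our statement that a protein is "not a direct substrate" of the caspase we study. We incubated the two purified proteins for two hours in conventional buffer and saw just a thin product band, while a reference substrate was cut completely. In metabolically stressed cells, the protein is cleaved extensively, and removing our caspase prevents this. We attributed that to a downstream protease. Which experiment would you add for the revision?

Add a pH comparison before defending that sentence. Metabolic stress can acidify cells, and complete digestion of a reference substrate does not show that your buffer suits this protein. Gasdermin E illustrates the risk. Caspase-8 barely cuts it under conventional conditions but works markedly better at pH 6.5, using the same Asp270 site as caspase-3, which it seems to bypass in acidified cells. This has little independent confirmation, and your pair may differ.

Adjust assay buffer containing 25 mM each of MES and HEPES to pH 7.4, 7.0 and 6.5 at 37 °C. Run 2 µM substrate with and without 100 nM caspase, and compare samples from 0, 30 and 120 minutes on one gel. Include inhibitor and uncleavable-mutant controls at 6.5. At both extremes, also run your reference substrate, and an established protease on your protein.

Measure the pH inside your stressed cells, and deplete the proposed downstream protease by itself. Good cleavage at that pH, together with a fragment that survives depletion, would favor direct action. Otherwise, report your findings with the range tested.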